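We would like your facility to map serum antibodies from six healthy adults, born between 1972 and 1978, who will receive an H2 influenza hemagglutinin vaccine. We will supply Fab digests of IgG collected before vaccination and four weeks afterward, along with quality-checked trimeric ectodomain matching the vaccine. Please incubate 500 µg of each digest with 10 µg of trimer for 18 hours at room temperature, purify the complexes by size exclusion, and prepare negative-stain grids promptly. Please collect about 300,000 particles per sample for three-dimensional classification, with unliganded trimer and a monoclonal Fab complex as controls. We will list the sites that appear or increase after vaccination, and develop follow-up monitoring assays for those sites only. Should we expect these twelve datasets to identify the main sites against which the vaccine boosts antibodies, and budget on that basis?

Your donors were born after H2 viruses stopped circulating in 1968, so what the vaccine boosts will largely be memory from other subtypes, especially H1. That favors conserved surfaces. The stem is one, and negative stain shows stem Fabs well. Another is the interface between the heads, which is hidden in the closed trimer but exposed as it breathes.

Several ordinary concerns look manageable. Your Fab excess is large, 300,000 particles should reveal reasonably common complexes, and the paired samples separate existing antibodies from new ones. The excess helps only until size exclusion, though. After that, a Fab that lets go is unlikely to be replaced. Would antibodies raised against H1 stay on H2 that long? Some may not, because multivalent contact can activate a memory cell whose individual Fabs fall off within minutes. The vaccine could expand that antibody considerably while our grids showed nothing at its site, however many particles we collected. This explanation is plausible but little tested, so I regard it as an open risk of unknown size.

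The same Fabs should hold better on something resembling the virus that selected them. Please supply two seasonal H1 ectodomains as well, one from 1977–1986 and one from about 1999. Each needs its own complexes with both the pre- and post-vaccination digests, using your 500 µg to 10 µg proportions, so that existing H1 immunity is not mistaken for a boost. Build the list from increases on any of the three antigens, and use competition assays on paired sera to check H1-only sites and the hidden interface, which intact trimers may show poorly.

Since anything omitted now will never be monitored, budget for up to 36 datasets instead of twelve.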